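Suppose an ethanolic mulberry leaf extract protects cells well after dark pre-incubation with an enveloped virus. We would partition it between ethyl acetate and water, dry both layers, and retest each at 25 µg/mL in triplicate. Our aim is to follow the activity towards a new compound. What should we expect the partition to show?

Following activity through a separation assumes that the activity belongs to what you are seeking. Yet separations also enrich routine trace constituents, and a sufficiently potent one will give every appearance of a successful purification.

Green leaves extracted in ethanol usually yield some pheophorbide A, a degradation product of chlorophyll that favours ethyl acetate over water. That layer may therefore look better than the crude extract without containing anything new, and tempt you to abandon a more interesting aqueous layer.

The pigment can protect strongly at tens of nanograms per millilitre despite dark incubation, enough to explain everything you see. Since laboratories disagree about its importance, verify that locally. Determine its concentration in the crude extract and both layers by HPLC at 650 nm with an authentic standard. Build a curve for the pure compound from three independent runs of your assay, and read off the protection expected for each sample. If that is close to complete, test lower doses, and check virus-free viability throughout. Follow whichever layer protects significantly more than its pigment predicts, and repeat the comparison after every further separation.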